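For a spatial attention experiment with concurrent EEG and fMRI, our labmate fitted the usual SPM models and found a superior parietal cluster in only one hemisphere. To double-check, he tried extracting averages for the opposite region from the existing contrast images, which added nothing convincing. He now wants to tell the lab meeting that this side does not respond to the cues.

That side may never have been analysed. EEG hardware, probably the cabling, can darken cortex below SPM's intensity cutoff, and one affected participant removes it from the group map. Contrast images inherit each participant's holes. He should first check every mask against the anatomy and every mean image for dark patches. If excluded tissue retains signal, he should multiply each person's normalised, smoothed volumes by the grand mean image divided by their own smoothed mean, avoiding near-zero divisors, then refit and confirm coverage. Cortex that remains missing cannot be called unresponsive.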